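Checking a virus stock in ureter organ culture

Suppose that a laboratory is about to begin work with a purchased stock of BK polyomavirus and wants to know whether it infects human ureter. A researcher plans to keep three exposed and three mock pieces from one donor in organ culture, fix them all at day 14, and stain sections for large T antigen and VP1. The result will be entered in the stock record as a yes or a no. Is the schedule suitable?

A harvest day must suit the proteins being measured. In infected ureter cultures, day 14 is too early for the host protein APOBEC3. It is scarcely visible then, and becomes widespread by day 21, chiefly in antigen-negative cells beside infected cells that are leaving the surface. An experiment on that response needs the later harvest and a count that includes those neighbours.

Here, however, both readouts are viral proteins, and both are already widespread in infected urothelium at day 14. Another week of culture is unnecessary for the question being asked, so the check proceeds in the ordinary way.

Maintain the exposed and mock pieces under matching conditions, handling them separately to prevent carry-over. On day 14, fix all six for the same length of time. Embed them so that sections pass through the full thickness of the urothelium, and cut at several levels. Examine a haematoxylin and eosin section from each piece first, since a piece that has lost its epithelium cannot give a meaningful negative result.

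Stain for large T antigen and VP1, with a nuclear counterstain, processing exposed and mock sections together. Include a known BK-positive section to show that the staining works, and a section without primary antibody to reveal background from the detection reagents. Large T antigen reports early viral gene expression, while the capsid protein VP1 shows progression to late gene expression.

Set the threshold for positive staining against the mock tissue. Then count positive and total urothelial nuclei in evenly spaced fields, recording each piece separately. Clear nuclear staining for both proteins in exposed pieces, with none in the mocks, shows that the stock infects the tissue. If the known positive section fails, repeat the staining before judging the stock.

The researcher should keep the day 14 harvest and complete the stock record from these two stains.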